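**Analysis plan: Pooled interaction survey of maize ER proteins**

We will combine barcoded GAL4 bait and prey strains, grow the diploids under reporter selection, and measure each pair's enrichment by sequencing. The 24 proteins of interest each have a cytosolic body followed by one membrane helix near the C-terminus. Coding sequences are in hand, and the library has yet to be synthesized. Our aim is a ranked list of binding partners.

The primary ranking will use full-length proteins carrying N-terminal GAL4 domains. Such fusions can report selectively despite their anchors, whereas a library of soluble domains could miss pairs that the anchor region joins or positions. Separately barcoded versions ending before the helix will share the pool. Hits must exceed both empty-vector and unrelated tail-anchored ER controls. Enrichment lost after deletion will be scored as anchor dependent, provided the shortened protein is expressed, and will not disqualify a hit. Because precedent is limited, we will retest hits individually and by co-immunoprecipitation.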